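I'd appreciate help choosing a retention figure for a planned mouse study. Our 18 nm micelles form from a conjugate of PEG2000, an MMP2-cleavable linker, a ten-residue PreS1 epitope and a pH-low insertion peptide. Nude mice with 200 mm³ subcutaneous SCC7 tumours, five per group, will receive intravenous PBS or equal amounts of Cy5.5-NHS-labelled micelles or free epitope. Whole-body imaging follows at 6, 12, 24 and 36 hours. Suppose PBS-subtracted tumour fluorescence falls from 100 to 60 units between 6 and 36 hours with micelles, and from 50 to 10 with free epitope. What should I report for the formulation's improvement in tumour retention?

Your groups already differ twofold at 6 hours, so the sixfold gap at 36 hours combines how much arrived with how well it persisted. For retention, compare each group with its own starting signal: micelles keep 60 of 100 units and free epitope keeps 10 of 50.

NHS labelling is a protein method that assumes an accessible amine and a carrier large enough to be little affected by the dye. Cy5.5 is roughly 1 kDa against roughly 8 kDa for your conjugate, so heavy labelling could alter packing or MMP2 access. At light loading, though, assembly should still be governed by the PEG and the long hydrophobic insertion peptide. The dye would have to change their behaviour substantially to explain this gap, which is unlikely if the labelled particles remain near 18 nm and are still cleaved.

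The method also assumes that the dye stays with the part you care about, whereas your conjugate is designed to split. You would need to know that the label sits on the epitope-bearing fragment to claim retention of the epitope itself. Similarly, circulating micelles may keep supplying the tumour after 6 hours, so imaging gives net persistence and cannot isolate washout or membrane insertion. Both points affect the wording, but leave the comparison of tumour signals usable.

I would report a threefold improvement in tumour fluorescence retention from 6 to 36 hours: 60% with micelles versus 20% with free epitope, a difference of 40 percentage points. Calculate the 36-hour to 6-hour ratio for each mouse and derive the interval from those values. You can give the sixfold figure separately as the difference in tumour signal at 36 hours.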